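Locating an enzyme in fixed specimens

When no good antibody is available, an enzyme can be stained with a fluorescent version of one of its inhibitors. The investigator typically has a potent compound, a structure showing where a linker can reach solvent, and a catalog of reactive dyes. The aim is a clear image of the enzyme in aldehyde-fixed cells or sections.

Select the dye for binding first and for autofluorescence second. Begin with a sulfonated rhodamine, preferably Alexa488, compare the conjugate's potency with the free inhibitor's, and confirm blockable staining in the fixed specimen itself. Solvent exposure does not make dyes interchangeable, because the label forms about half of the ligand. The cyanine Alexa647 can cost a hundredfold in potency relative to a rhodamine, giving a reagent that labels live overexpressing cells but fails after fixation. This ranking has a slender basis in BACE1 probes, so verify it for each new inhibitor.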